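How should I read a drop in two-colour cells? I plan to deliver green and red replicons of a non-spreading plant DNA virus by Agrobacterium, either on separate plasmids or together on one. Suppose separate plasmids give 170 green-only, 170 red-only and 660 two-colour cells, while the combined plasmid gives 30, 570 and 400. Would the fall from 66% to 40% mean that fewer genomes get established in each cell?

No, those counts point to a change in colour share with about the same total.

A cell shows both colours only if it gets a founder of each. When green founders are scarce, many cells with several founders are entirely red, which mimics a tighter bottleneck. Linked replicons can be this lopsided even when they are nearly balanced on separate plasmids. The reason is unresolved.

Work out each colour's mean, assuming independent Poisson founders. For green, take ln(1 + both/red-only). For red, take ln(1 + both/green-only). Then add them.

Your separate plasmids give 1.59 + 1.59, or about 3.2 founders per cell. Your combined plasmid gives 0.53 + 2.66, also about 3.2, with green supplying roughly 17%. Putting 40% into the equal-share formula, 4 artanh(f), would give only 1.7, little more than half as much.

The absolute accuracy of these estimates hasn't been established, and you should calculate them for each of three repeats to see the scatter. If the pattern holds, conclude that the combined plasmid favours red, with no evidence of fewer founders.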